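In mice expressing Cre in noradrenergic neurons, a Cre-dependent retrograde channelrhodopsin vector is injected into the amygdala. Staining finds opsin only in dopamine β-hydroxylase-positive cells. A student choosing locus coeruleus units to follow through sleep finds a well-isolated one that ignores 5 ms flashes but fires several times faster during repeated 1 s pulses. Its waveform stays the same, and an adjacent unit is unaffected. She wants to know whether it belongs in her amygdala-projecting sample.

**1. How should she decide?**
She should pair each long pulse's spike count with the previous second's and include the unit if a paired permutation test supports a consistent increase, say at p < 0.01.

**2. Why not require responses to flashes?**
Small photocurrents reach threshold slowly, so that requirement can lose up to about half of light-excited cells. Indirect drive is unlikely, because labelled noradrenergic cells seem to inhibit their neighbours.

**3. What remains uncertain?**
That evidence comes from young rat slices, and laboratories disagree. She should check her mice using antidromic collision tests.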